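Can a cell be badly injured while its injury marker stays flat? Kidney cells on perfused chips can die without extra KIM-1 appearing in the outflow. That protein has to be released as well as made, and some compounds possibly suppress release. Any measurement with such an intervening step can miss the event behind it.

Users of our screening service should bear this in mind for requests like the following.

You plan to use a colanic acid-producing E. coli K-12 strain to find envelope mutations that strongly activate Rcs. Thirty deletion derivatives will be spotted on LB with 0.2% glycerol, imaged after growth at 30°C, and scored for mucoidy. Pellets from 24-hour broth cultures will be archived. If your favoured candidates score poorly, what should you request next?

The score lies well downstream of activation, so a low value may reflect a later step. Rcs activation corresponds to injury, and loose slime to KIM-1 in the outflow. Strong activators could be written off, although the resemblance implies no shared mechanism.

Mucoidy probably depends heavily on polymer being shed, and a strain that keeps it anchored can look less mucoid with much higher expression. Images cannot rank your mutants, in either direction. Request RT-qPCR of wza and rprA, normalised to 16S rRNA and the parent. Send fresh cultures, because cells with anchored capsule can resist pelleting and may be missing from your archive. We will spin 1 ml at 3,300 × g for 10 minutes and retain any cloudy supernatant.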